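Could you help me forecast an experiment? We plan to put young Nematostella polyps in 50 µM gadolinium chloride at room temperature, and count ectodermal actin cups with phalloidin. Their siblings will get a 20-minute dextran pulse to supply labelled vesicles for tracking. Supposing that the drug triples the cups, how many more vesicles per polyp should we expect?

You would be forecasting a finished product from evidence that its manufacture has begun. Such forecasts run high when a later requirement fails without disturbing the early sign. People making zinc-finger proteins meet this: a preparation can have a bright tag and the right band on a blot, yet reveal no DNA-binding preference, for unknown reasons.

Your cups correspond to that band, and filled vesicles to working protein. Cups that linger or abort can swell the count while delivering nothing, so a threefold forecast could leave you with a third of your material.

In intact Hydra, your dose markedly increases cups but gives no detectable gain in filled macropinosomes after a 20-minute pulse. Why is unresolved, and for an anemone this is only grounds for suspicion. Provisionally expect the untreated yield, and budget equal numbers of treated and control polyps. Pulse both in parallel, wash, and count vesicles over equal areas, using three independent preparations of about ten polyps per condition. Reduce numbers only if that count rises.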